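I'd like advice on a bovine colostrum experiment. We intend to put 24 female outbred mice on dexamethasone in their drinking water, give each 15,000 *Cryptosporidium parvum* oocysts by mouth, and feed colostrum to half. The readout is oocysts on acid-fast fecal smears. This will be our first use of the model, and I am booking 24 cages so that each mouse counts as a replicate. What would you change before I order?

Change the booking to four mice per cage. Caged alone, roughly a third or more of these mice will shed nothing detectable, and counts will be several-fold to tens of times lower than in groups. Your controls could leave colostrum little to reduce.

Collect pellets repeatedly from each mouse and average its counts. Cagemates are not independent, so randomize whole cages, several per arm, and compare cage means. Multiply the sample size for independent mice by 1 + 3ρ, where ρ is the within-cage correlation. Round up to full cages and order that many.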